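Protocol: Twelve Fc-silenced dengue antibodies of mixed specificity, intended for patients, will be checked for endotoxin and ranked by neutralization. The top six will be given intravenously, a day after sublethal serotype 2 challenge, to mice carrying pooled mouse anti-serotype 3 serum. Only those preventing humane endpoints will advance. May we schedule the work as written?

Comments: Neither filter contains the competition awaiting the product: the first has none, and the second has a proxy. Filters like these can discard entrants suited to the real contest. Since treatment probably requires outcompeting a patient's enhancing antibodies, both cuts could lose useful candidates. On the sparse evidence available, neutralization compares different epitopes poorly, and some mouse-serum failures protect when the enhancer is human. Before scheduling:

1. Source at least two human sera from primary infections with serotypes other than 2.
2. Replace the neutralization ranking with suppression of each serum's peak enhancement on K562 cells. Halving infection at 1,000 ng/mL is a provisional guide, so exclude nothing yet.
3. Establish each serum's dose in a mouse pilot.
4. Test all twelve, including nonbinding and protective antibody controls and a nonimmune-serum group.
5. Let protection against the human sera determine what advances.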